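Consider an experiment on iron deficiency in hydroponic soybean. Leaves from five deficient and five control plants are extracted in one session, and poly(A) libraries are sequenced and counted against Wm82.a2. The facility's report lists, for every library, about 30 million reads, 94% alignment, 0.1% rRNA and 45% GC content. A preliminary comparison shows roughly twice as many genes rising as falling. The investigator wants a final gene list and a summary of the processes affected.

A lopsided soybean list deserves a moment's thought because Wm82.a2 includes dozens of ribosomal DNA segments among its genes. When one group's libraries contain more rRNA than the other's, these models shift as a block and inflate one side of the result. Here, however, rRNA accounts for 0.1% of every library. For an rRNA fraction f, the expected shift is the between-group ratio of f/(1−f), which in this case is one. With carryover both low and equal, it cannot explain the excess of rising genes, and the standard analysis is appropriate.

1. Assemble the raw counts with one row per locus. Discard genes with too few reads to test, for example by requiring at least ten counts in at least five libraries.

2. Normalize with DESeq2 size factors or the TMM method in edgeR. Supply counts, since both programs model count variation and cannot work properly from RPKM values.

3. Examine a principal component plot of transformed counts. Check the records for any plant that lies far from its replicates.

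4. Fit a negative binomial model with iron supply as the explanatory factor. There was only one extraction session, so no extraction batch term is needed.

5. Select genes using thresholds chosen in advance, such as a Benjamini-Hochberg adjusted P ≤0.05 and at least a twofold change. Apply any further abundance cutoff to the mean of the higher group, so that genes switched on or off are retained.

6. Report the numbers rising and falling, along with each gene's fold change and adjusted P value.

7. Test the two directions separately for functional enrichment, using all tested genes as the background.

If the imbalance persists in the final list, describe it as a feature of the leaf response to iron deficiency under these conditions, and use the enriched categories to choose genes for follow-up.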